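A protein can be plentiful and still stain poorly if the patch that an antibody recognises is out of reach.

Clumps of huntingtin, the protein involved in Huntington's disease, can look like hollow rings with one antibody. A different antibody fills in the same clumps. The centres contain protein, and the first antibody's site is probably less available there.

Likewise, changing one amino acid in a bacterial surface protein can abolish staining of intact cells, as though the protein never got out. It still reaches the surface and functions, probably folded in a way that conceals its sites. In both cases, darkness is mistaken for absence.

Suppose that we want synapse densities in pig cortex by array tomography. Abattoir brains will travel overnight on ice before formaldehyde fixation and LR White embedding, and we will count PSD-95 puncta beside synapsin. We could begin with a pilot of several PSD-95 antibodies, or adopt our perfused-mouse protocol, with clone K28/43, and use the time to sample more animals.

Here too, one antibody would stand for a protein whose state may have changed, and any lost sites would be scored as lost protein. The overnight journey corresponds to the clumping or the mutation, although the chemistry may be quite different. The density would come out too low.

For pigs this is a suspicion, but it has a close precedent. K28/43 stains mouse and surgical human cortex, yet almost completely fails in identically embedded autopsy cortex, where its siblings K28/77, K28/74 and K28/37 succeed. Run the pilot, therefore. Titrate all four on serial 70 nm sections from several transported brains, and select the clone that finds the most synapsin-paired puncta with the fewest strays.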